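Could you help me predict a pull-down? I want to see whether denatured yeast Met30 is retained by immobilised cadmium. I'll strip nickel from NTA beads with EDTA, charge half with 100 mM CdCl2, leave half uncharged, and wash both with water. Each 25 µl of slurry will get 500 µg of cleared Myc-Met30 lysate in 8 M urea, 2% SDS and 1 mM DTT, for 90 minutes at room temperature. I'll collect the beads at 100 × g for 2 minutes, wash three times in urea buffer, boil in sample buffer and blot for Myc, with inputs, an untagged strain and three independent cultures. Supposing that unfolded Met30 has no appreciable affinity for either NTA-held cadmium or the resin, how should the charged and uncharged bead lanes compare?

Beads retain a protein through binding or through carryover of liquid and insoluble material. Cadmium could in principle aggregate cysteine-containing proteins and mimic binding, but you wash away the free metal, and 8 M urea with 2% SDS keeps the cleared lysate soluble. A brief 100 × g spin collects beads and little else, while three washes should dilute trapped lysate roughly a thousandfold or more.

With no affinity for metal or resin, the charged and uncharged lanes should both be blank, or show similarly faint traces on long exposure, across all three cultures. Myc-Met30 should be clear in the tagged inputs and absent from the untagged strain.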